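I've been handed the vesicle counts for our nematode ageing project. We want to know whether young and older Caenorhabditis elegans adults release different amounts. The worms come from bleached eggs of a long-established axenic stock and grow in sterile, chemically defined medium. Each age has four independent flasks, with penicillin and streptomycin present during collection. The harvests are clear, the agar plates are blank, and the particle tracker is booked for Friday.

Before I count, is there a reason to distrust those plates? With adult worms taken from an intestine, there would be. They can bring along mycoplasma, which survives the usual antibiotics, rarely shows on routine agar and ends up among the vesicles. That work calls for ciprofloxacin from the first wash onward and a specific test on every harvest.

These animals have never been inside a host. They come from bleached eggs of an axenic line, and their medium contains no serum or bacterial food. The source of that problem is absent, so I'll accept the ordinary sterility checks and keep the existing protocol. Another antibiotic would only add a possible influence on the ageing worms.

My steps for Friday are these.

1. I'll confirm that collection times and volumes match, and look up the numbers of live and dead worms in each flask. Extra deaths among the older animals could add debris. I'll also check that offspring were kept out of the collection flasks.
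2. I'll remove any remaining worms with a gentle spin, clear the debris, and put every sample through the same concentration and size exclusion steps.
3. I'll take worm-free medium through that entire process, since medium and columns can contribute particles.
4. I'll check the tracker with size standards, dilute samples into its working range and read them in random order with fixed settings.
5. I'll correct each concentration for dilution, subtract the blank and multiply by the final preparation volume. Dividing by live worm number and collection hours gives the release rate.
6. I'll compare ages using the four flasks per group as replicates, averaging repeat videos within each flask.

The report will give the difference with a confidence interval, in particles per worm per hour, because the instrument cannot tell which objects are vesicles.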